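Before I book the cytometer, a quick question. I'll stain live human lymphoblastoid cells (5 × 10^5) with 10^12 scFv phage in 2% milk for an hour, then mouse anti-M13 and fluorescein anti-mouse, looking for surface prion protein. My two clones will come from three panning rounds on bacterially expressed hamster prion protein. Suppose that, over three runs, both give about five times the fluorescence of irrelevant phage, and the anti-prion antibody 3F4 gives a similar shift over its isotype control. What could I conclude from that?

The irrelevant phage accounts for general stickiness and background from the detection antibodies, so a repeatable fivefold shift means scFv-dependent binding. Could that be to something other than prion protein? Both clones, assuming their sequences differ, would need to cross-react with some accessible surface molecule. That seems much less likely than recognising human prion protein, which is roughly 90% identical to hamster and which 3F4 shows is present. The similar shifts don't imply similar affinities, since phage amplify the signal.

I'd book it. You could conclude that both clones bind live human cells, very probably through native surface prion protein, with loss of staining on knockout cells being the formal proof.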